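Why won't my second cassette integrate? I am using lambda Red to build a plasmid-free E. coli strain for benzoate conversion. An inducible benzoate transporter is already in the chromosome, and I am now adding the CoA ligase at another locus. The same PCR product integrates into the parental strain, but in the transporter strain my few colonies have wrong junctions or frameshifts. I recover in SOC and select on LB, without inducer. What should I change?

The usual remedy is to lengthen the homology arms and screen more colonies, but that cannot help if correct integrants fail to grow. Your cassette works in the parent, which suggests the combination is harmful. Both promoters can leak, and the yeast extract in SOC and LB may provide benzoate derivatives. E. coli has no outlet for benzoyl-CoA, so its limited CoA could gradually become trapped.

Make the cassette bigger by adding a consumer beside the ligase. Use your next pathway enzymes if they release CoA or make a labile thioester, and the host provides their cosubstrates. Otherwise, try biphenyl synthase. It can be slow, as it only needs to clear traces. Integrate everything in one event.

Afterward, rule out escape mutants by assaying benzoyl-CoA production and running benzoate growth curves against a transporter-free strain, with and without induction.

The precedent is qualitative and comes from plasmids, and CoA trapping is only the likely cause. You can test it by splitting an electroporation between rich and defined media for both recovery and plating.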